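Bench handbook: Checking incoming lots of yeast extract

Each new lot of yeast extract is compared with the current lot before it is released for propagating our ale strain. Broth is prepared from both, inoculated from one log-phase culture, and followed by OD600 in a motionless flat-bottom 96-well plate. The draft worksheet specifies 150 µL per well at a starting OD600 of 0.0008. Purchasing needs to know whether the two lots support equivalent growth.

1. Increase the inoculum to roughly OD600 0.01, measured by cuvette. Sparse cells settle and grow as islands that the beam samples unevenly, so identical broths can appear different even with equal cell numbers.
2. Fill wells to 200 µL, because less liquid encourages mounding.
3. Try several densities in at least four wells each, because these settings are unproven for our strain.
4. Examine the floors after a day, because reliable readings require a continuous lawn.
5. Compare lots at the lowest density giving even coverage and overlapping traces, so that colony position does not decide acceptance.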